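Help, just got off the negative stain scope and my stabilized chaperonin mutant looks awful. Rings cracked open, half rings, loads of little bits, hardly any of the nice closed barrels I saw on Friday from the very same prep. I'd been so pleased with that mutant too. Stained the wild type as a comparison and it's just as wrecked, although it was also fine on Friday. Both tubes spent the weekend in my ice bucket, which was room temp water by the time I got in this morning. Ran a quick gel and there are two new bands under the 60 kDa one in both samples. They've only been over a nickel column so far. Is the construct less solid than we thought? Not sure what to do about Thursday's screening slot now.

Your construct is probably fine. Wild type fell apart too, and both have new lower bands, which points to proteolysis over a warm weekend by proteases left after the nickel column. Thursday is still realistic with a fresh prep.

1. Keep the slot. Thaw any frozen aliquots or pellets, or start cultures today, express tomorrow and purify on Wednesday.
2. Work at 4 °C with an EDTA-free inhibitor cocktail and 1 mM PMSF at lysis.
3. Go straight from nickel to gel filtration, ideally Superose 6, and keep the barrel peak. Add anion exchange if clipping returns.
4. Run a gel and stain both proteins that day. A clean 60 kDa band and closed barrels mean you're ready. Only suspect the mutant if it breaks while fresh wild type holds.
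5. Freeze grids as soon as the stain looks good, and snap freeze spare aliquots with 10% glycerol, removing it before cryo. Keep working tubes in the fridge.

If fresh protein isn't possible, add inhibitors to the old samples and gel filter them today. Surviving barrels may be nicked, so use them only to scout ice and concentration. If there's no barrel peak, swap the slot.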